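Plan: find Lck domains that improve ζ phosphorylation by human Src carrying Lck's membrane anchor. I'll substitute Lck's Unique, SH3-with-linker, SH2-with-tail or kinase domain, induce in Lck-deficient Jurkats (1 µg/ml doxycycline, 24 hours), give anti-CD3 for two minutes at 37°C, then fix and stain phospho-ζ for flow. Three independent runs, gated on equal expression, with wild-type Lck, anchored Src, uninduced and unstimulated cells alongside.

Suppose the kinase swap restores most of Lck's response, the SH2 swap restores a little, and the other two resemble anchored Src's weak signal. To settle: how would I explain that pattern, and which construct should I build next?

Domain swapping was established on modular proteins, and it relies on the pieces folding independently and keeping compatible contacts in their new setting. Src and Lck largely meet those conditions, because they are close relatives with the same architecture. Their domains do cooperate in autoinhibition, with SH3 binding the linker and SH2 binding the phosphorylated tail, but this design transfers each of those pairs together.

A chimera could nevertheless be damaged and give a misleadingly weak signal. To explain this pattern, damage would have to conceal a substantial benefit from the Unique or SH3 swap while leaving each at about the level of anchored Src. That is possible but unlikely with homologous boundaries, and damage that abolishes activity cannot explain the kinase swap's gain. The two negative results simply show that those regions are insufficient alone under anti-CD3 stimulation.

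Conversely, Lck's kinase domain might fit Src's linker imperfectly and escape autoinhibition, raising phosphorylation through general activity. An effect large enough to account for the rescue would probably raise phospho-ζ in induced, unstimulated cells above the wild-type Lck level. The planned controls would reveal that, and a low baseline with a stimulus-dependent rise would argue against it.

The likeliest explanation is that Lck's advantage lies mainly in its kinase domain, which is better suited to phosphorylating the ζ ITAM tyrosines. The SH2-with-tail unit adds a smaller contribution, plausibly by retaining the kinase at phosphorylated receptor complexes or ZAP-70, or by altering tail regulation. The next construct should be anchored Src carrying both Lck's kinase domain and its SH2-with-tail, keeping Src's Unique and SH3-with-linker regions. Compared with the kinase-only swap and wild-type Lck at equal expression, it should close some or all of the remaining gap.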